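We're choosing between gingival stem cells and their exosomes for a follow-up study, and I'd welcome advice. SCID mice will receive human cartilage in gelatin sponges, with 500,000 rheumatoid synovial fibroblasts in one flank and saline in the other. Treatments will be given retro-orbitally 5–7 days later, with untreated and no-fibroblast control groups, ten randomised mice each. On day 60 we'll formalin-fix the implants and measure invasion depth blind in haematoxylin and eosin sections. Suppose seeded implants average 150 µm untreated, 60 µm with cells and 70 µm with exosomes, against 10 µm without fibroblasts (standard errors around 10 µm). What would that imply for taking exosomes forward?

In this model, rheumatoid fibroblasts attach to human cartilage and erode it without help from T or B cells, so invasion depth mainly reads out their destructive activity. The 10 µm without fibroblasts shows that implantation and processing contribute little, leaving about 140 µm of fibroblast-dependent invasion.

Cells remove 90 µm of that, or about 64%, and exosomes remove 80 µm, or about 57%. The standard error of a difference is roughly 14 µm, so both effects are convincing, particularly with randomisation and blind measurement. The 10 µm gap between treatments is well within noise. Its 95% interval runs roughly from exosomes being 20 µm better to 40 µm worse, so you haven't demonstrated strict equivalence.

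I would take exosomes forward. At the doses tested, they give substantial protection, similar to that from the cells, and they are easier to store and avoid infusing live cells. Make the follow-up a dose-response study, retaining a cell arm as the benchmark and sizing it around the largest loss of efficacy you would accept.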